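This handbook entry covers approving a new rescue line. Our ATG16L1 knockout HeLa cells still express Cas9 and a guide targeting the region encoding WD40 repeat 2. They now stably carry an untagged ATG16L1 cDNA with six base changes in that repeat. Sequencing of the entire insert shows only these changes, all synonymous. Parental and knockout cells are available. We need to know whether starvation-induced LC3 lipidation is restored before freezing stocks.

The usual first choice is one starvation endpoint with and without bafilomycin, and it is right here.

More work is needed when WD40 sequence is missing from the protein. Losing one repeat breaks the propeller, nearly abolishes lipidation and can prevent FIP200 binding despite an intact site. Losing the entire domain is milder, but can cause hours of delay and low basal turnover that one endpoint misses. Synonymous changes leave the protein identical to wild type, so neither concern applies.

1. Plate parental, knockout and rescued cells at equal density, because crowding affects autophagy.
2. Blot for ATG16L1 and choose a rescue population near the parental level, because excess protein can inhibit autophagy.
3. Give each line full or starvation medium for two hours, each with bafilomycin or vehicle. The inhibitor preserves LC3-II that would otherwise be degraded.
4. Blot for LC3 and divide each LC3-II signal by its loading control, so that lanes can be compared.
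5. Subtract the vehicle value from the matching bafilomycin value. This difference estimates flux.
6. Repeat with three independent cultures to see how much the values normally vary.
7. Approve and freeze the line if starvation raises its flux about as much as in parental cells, while the knockout shows essentially no LC3-II. This question needs no extended time course or binding assay.

If you later adapt this entry for deletion constructs, be aware that the evidence on them is limited, and some labs find whole-domain removal largely harmless. Check early and late flux and untreated turnover in your own cells at that point.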